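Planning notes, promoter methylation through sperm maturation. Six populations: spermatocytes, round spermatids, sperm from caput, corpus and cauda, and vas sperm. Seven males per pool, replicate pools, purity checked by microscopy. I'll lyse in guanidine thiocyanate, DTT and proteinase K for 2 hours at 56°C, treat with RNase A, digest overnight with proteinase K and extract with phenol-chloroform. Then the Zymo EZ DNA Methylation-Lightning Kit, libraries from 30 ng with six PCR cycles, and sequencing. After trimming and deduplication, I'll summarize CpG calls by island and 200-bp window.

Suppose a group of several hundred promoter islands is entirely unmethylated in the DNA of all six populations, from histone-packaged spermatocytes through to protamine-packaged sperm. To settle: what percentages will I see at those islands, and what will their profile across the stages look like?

An unmethylated cytosine reads as T after conversion, so any C calls at these islands will come from failed conversion, plus a little sequencing and mapping error. The Lightning kit normally converts about 99.5% or more on clean DNA, giving a background of roughly half a percent. GC-rich islands denature less readily and may sit slightly higher.

Could conversion be worse in sperm and create a false rise with maturation? That would require protamine to remain bound and shield the DNA. Here DTT breaks the protamine disulfides, guanidine dissociates the proteins, and two proteinase K digestions followed by phenol-chloroform remove them. All six samples will reach the bisulfite as purified DNA, with their original packaging gone. The islands also have the same sequence at every stage, so any resistance due to GC content is shared. An apparent gain of even five percentage points would need about ten times the usual failure rate, confined to particular populations, and nothing in this preparation suggests that. Non-CpG cytosines in the same reads will supply the routine conversion estimate.

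The 30 ng input and six PCR cycles leave little room for amplification bias, and deduplication prevents a rare unconverted molecule from being counted repeatedly. Sampling will be the most visible source of variation. One unconverted call among 20 in a thinly covered 200-bp window reads as 5%, but such blips will not recur consistently across replicate pools. Whole islands, with hundreds or thousands of calls, will be much steadier, and the average across several hundred islands steadier still.

I expect these islands to read about 0–1% methylated, occasionally nearer 2%, in all six populations. The profile will be flat from spermatocytes and round spermatids through caput, corpus, cauda and vas sperm, with group means differing by only fractions of a percentage point. I will score them as unmethylated throughout.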